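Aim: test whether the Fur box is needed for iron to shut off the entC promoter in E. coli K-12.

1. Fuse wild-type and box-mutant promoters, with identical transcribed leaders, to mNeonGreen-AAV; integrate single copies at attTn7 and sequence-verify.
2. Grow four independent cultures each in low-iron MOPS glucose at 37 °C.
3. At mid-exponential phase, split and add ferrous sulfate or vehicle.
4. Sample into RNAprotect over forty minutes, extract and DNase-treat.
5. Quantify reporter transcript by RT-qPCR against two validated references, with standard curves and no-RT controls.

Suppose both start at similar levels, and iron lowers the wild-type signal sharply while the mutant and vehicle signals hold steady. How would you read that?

The pattern fits iron-loaded Fur repressing entC through its box, provided that nothing else could make the two reporters respond differently.

One possibility is that iron changes transcript stability, for example through the small RNA RyhB, rather than changing initiation. Both constructs have the same leader and coding sequence, however, so an effect on the RNA should apply to both. Reporter maturation and protein turnover are also irrelevant, because the measurement is of transcript. Forty minutes is ample for a typical bacterial message, with a half-life of roughly a few minutes, to decline after transcription stops.

A more serious possibility is that the mutation damaged the promoter, since Fur boxes commonly overlap core promoter elements. The mutant signal could then be flat merely because it represents background or readthrough. Similar starting levels argue strongly against this: the mutant matches a derepressed wild-type promoter, and the sharp wild-type fall shows that this level lies well above the assay floor. An accidentally created promoter of matching strength is conceivable, but would require a coincidence for which there is no evidence. Contaminating DNA could also give a steady signal, but DNase treatment and the no-RT controls address that directly.

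Ferrous iron can oxidize, and trace iron can repress a culture prematurely, yet the wild-type response shows that repression was still available and that enough iron entered. The steady vehicle samples argue against growth phase or handling as the cause. Validated references guard against a normalization artifact, and single copies at one site remove copy-number differences and make Fur titration unlikely.

I would read this, with good confidence, as showing that the Fur box is needed for rapid iron-dependent shutoff of the entC promoter under these conditions. Fur is the very likely mediator, although its binding was not measured. The remaining risks are small, so go ahead as planned.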